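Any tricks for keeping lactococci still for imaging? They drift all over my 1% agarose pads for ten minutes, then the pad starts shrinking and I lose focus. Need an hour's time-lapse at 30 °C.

It sounds as though your pads start too wet and then dry out, so let the surface dry before adding the coverslip, then seal the chamber. Early drift usually comes from cells floating in a film of liquid, and later shrinkage from evaporation.

I'd use 1.5 to 2% agarose in medium, cast inside a Gene Frame with a second slide pressed on top to make it flat. Once it has set, slide that off, add 0.5 to 1 µl of culture at an OD600 of about 0.2 to 0.4, and wait until the spot has visibly disappeared, usually two to five minutes. Then lower the coverslip straight onto the adhesive without sliding it. If you have no frames, use a silicone or Parafilm spacer and seal all the edges with VALAP (equal weights of Vaseline, lanolin and paraffin wax). Avoid nail varnish, as its solvents can harm live cells.

Temperature changes also shift focus, so warm the enclosure and objective to 30 °C for at least an hour, and give the slide 15 minutes on the stage before starting. An unheated oil objective acts as a heat sink. Use hardware autofocus if you have it, or take three to five z planes about 0.5 µm apart. Any remaining movement of the whole field can be corrected with StackReg in Fiji.

For fluorescence, make the pad with chemically defined medium, because M17 has a high background. Cutting it into a narrow strip leaves air in the frame, which helps GFP and mCherry mature.

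If individual cells still wiggle, dry the spot a little longer. If they all move together, check the seal and temperature. As a fallback, put the cells under a thick agarose slab in a glass-bottomed dish, with damp tissue around the edge and the lid sealed, which should easily last the hour.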